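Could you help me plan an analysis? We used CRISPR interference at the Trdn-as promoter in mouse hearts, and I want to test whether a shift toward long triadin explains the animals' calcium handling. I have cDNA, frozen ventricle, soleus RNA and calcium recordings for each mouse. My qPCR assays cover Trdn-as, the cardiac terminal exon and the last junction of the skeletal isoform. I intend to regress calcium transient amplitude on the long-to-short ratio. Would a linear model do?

Replace the ratio's numerator before fitting anything. The promoter you targeted also makes a sense non-coding RNA, whose unannotated first exon splices onto Trdn's distal exons. Your last-junction assay counts it as long triadin. Repression could lower that RNA while the true long mRNA rises, flattening or even reversing your slope.

1. Most importantly, remeasure with the forward primer upstream of the Trdn-as promoter. Amplify from shared sequence near exon 8 into skeletal exons near 9–10, omitting the cardiac end. Require splicing, as Trdn-as extends that far.
2. Calibrate both long-form assays to soleus using Q = E^(soleus Cq − heart Cq), E being amplification per cycle. A distal Q far above the upstream Q in controls suggests the internal RNA. Its share is unquantified, so check your own samples and verify it with a first-exon primer.
3. Blot the frozen tissue, because the new assay can detect TRISK51 as well as TRISK95.
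4. Rebuild the ratio from the upstream values, plot amplitude against it, and judge then whether a line fits.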